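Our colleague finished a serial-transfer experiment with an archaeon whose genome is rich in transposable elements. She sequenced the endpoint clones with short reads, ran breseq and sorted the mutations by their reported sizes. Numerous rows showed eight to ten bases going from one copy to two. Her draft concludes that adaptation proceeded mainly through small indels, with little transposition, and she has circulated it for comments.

The conclusion is premature, because those rows may be the transposition events. When an insertion sequence duplicates its target, breseq can record just those few bases and leave out the intervening kilobase or so. A missing element label therefore excludes nothing.

She should provisionally count duplications matching her organism's target lengths as insertions, then inspect the clipped reads. Flanks joined to opposite element ends establish an insertion, whereas reads spanning two adjacent copies and both unique flanks establish a small duplication. The revised tally should separate verified events from inferred ones.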